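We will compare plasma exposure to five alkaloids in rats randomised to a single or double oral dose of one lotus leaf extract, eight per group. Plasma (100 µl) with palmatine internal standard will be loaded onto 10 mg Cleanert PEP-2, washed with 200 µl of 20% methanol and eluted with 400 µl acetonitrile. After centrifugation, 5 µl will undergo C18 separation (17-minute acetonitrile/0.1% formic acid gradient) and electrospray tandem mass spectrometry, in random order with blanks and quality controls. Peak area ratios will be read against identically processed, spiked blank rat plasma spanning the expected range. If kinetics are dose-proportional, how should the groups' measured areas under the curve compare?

A wrong ratio alongside acceptable quality controls would most plausibly come from something present in dosed rats but absent from spiked blank plasma. Metabolites are one candidate, because conjugates of phenolic alkaloids can fragment in the electrospray source and register as the parent. They would also have to co-elute with it, however, and these polar conjugates normally emerge earlier on a 17-minute C18 gradient. Even an overlapping contribution would preserve the ratio if it scaled with dose.

Palmatine contributed by the extract is another candidate, since it would inflate the internal standard signal and compress the difference between groups. To reduce a ratio of 2 to about 1.8, it would need to supply roughly a tenth of the added standard's signal at the lower dose. That is unlikely, as palmatine is not a major lotus leaf alkaloid and has poor oral bioavailability. Ordinary extraction losses are shared by the calibrators and largely cancel.

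With dose-proportional kinetics, the double-dose group should therefore show about twice the area under the curve for each of the five alkaloids, and dose-normalised areas should agree within between-animal variation.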